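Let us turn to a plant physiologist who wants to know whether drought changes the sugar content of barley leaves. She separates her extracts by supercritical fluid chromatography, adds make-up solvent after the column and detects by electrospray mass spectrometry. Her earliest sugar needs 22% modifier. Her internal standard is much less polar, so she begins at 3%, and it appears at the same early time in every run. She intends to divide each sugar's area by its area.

A punctual peak can still have an unreliable area. When the eluent is nearly all CO2, electrospray can pulse, make-up solvent notwithstanding. Divide by a peak recorded under those conditions and you spread its noise to every sugar.

She should let the first sugar set the start, and begin around 18%. This remedy has had little testing, so she should compare area and ratio scatter over six spiked injections at each start. The sugars must remain separated, and if her standard disappears into the solvent front, she needs one that elutes among them.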